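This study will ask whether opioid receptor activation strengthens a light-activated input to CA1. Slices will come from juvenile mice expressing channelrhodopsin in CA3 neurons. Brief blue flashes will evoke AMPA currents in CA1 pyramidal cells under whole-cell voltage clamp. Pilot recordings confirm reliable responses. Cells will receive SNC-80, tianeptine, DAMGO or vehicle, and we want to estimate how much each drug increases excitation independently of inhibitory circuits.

The primary analysis will use cells recorded with **100 µM spermine in the pipette**. Optical stimulation does not spare the patched cell from dialysis. With an ordinary internal, loss of polyamine block at calcium-permeable AMPA receptors can double or triple currents, even at negative potentials. Because δ agonists and tianeptine seem to act by removing this block, a simple before-and-after comparison could miss them entirely.

1. The internal will contain, in mM, 0.1 spermine, 105 Cs-gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 7 disodium phosphocreatine, 4 Mg-ATP, 0.3 Na-GTP and 0.2 EGTA. It will be at pH 7.4 and slightly hypo-osmotic to the bath. Interleaved comparison cells will lack spermine.
2. Cells will be held at −70 mV under GABA-A and NMDA blockade. Flashes every eight seconds will evoke about 20% of the maximal response in pathways never subjected to long-term potentiation.
3. Stability will be calculated as mean amplitude 10–15 minutes after break-in divided by mean amplitude over the first 30 seconds. Values well above one will flag possible washout, however flat the later trace.
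4. We will then apply 1 µM SNC-80, 50 µM tianeptine, 30 µM DAMGO or vehicle. The outcome will be amplitude 10–20 minutes later divided by predrug amplitude.
5. Each drug will be compared with vehicle, with animal as a random effect. The drug-by-spermine interaction will test spermine dependence. Existing evidence is limited and laboratories disagree, so this local check is required.
6. Mechanistic tests will seek reversal by 200 µM NASPM, prevention by 0.5 mM internal GDP-βS, and increased spontaneous event size without increased frequency. These expectations rest on tianeptine alone. Antagonists will identify the receptors, with partial loss expected if both µ and δ contribute.
7. Since direct µ enhancement is unsettled, DAMGO will also be tested on field responses with and without GABA-A blockade. Enhancement seen only with inhibition intact will be reported as probable disinhibition.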